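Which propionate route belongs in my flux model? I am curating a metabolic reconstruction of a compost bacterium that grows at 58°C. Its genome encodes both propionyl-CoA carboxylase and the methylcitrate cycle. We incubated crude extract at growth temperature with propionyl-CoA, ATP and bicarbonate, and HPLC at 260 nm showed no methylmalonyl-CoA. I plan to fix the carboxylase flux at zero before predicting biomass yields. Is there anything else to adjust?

Leave that reaction open for now. In hot extract, methylmalonyl-CoA can hydrolyze too quickly to accumulate, and the acid it releases is invisible at 260 nm. Succinate may be absent too, since hydrolysis can precede the mutase step.

Repeat the incubation with [¹³C]bicarbonate and look first for free [¹³C]methylmalonate. Dry stopped samples without hot acid, derivatize with MTBSTFA, and measure m/z 290 by GC-MS. Use standards to exclude succinate and subtract natural M+1, about 24% of m/z 289. A rising signal that requires ATP and propionyl-CoA supports keeping the reaction, although it supplies no flux bound.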